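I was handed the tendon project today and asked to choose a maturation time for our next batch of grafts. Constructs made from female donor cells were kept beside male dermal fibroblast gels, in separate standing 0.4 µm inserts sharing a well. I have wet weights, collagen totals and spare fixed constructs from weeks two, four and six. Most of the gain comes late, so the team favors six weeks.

Normally I would pick the time when collagen levels off, but that assumes the tendon cells made it. Fibroblasts can enter a neighboring insert by about week three and coat its contents with cells and matrix. I could be selecting the thickest dermal coating. Support for this is only qualitative, and labs disagree, so I need to look at our own material.

My decisive test is a Y-chromosome probe on sections from each age, with the outer layer preserved. Dermal gel will be my positive control and an unexposed construct my negative. I will count the affected wells, compare gains with and without them, and ask whether improvement came before male cells appeared.

Earlier rinsing may have removed loose cells. In the confirmation run I will therefore add empty neighboring inserts, inspect weekly, photograph before lifting, and stain floors and both membrane faces for nuclei. If cells cross, I will try fresh plates at every feed and test again. Filtered conditioned medium will test the soluble explanation.

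I will recommend a duration once I know whose cells are accumulating.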